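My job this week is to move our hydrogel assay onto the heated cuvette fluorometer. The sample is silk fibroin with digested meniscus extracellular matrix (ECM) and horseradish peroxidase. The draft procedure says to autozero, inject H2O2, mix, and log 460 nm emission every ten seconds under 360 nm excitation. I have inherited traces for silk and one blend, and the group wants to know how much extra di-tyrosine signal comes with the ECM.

The autozero happens before the ECM has encountered enzyme and peroxide together. Once it does, I expect its background to slide for roughly ten minutes, further at higher peroxide doses. The stored zero would then be too high, with silk's rise possibly masking the error. A reference cuvette lacking peroxide would miss it too.

I therefore need replicate cuvettes of ECM alone, at the blend's concentration, with matching reagents, temperature and optical settings. I will save raw intensities and use the first mixed reading as F(0) if injection dilutes the sample appreciably.

The bottom of their averaged trace defines tmin. My ECM curve starts there, as E(t) = F(t) − F(tmin), and I cannot resolve crosslinking before it. Silk and blend each get F(t) − F(0). I will then set the blend against silk plus E(t). Any surplus could reflect either a gentler dip or silk bonding to ECM.

I will also log D = F(0) − F(tmin) and withhold any conclusion that changes when D is added to the blend's plateau. Prior evidence is limited, so I must measure the timing here.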